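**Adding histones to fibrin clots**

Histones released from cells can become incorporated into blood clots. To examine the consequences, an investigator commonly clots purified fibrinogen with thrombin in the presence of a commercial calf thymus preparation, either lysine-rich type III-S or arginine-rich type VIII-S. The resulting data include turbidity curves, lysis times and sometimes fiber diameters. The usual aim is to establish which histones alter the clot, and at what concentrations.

Assigning an effect to a protein requires knowing what was added. Type III-S is mainly H1, as its reputation suggests. Type VIII-S has long been equated with H3, yet H4 and H2 variants appear to form its bulk, leaving H3 a minor constituent. Arginine richness does not distinguish H3 from H4, and core histones co-purify. Calling the powder H3 thus exaggerates the dose by the reciprocal of the H3 mass fraction and may assign the effect to the wrong protein. Even "H3-enriched" should be avoided.

1. **Match the reagent to the question.** This choice matters most. Conclusions about H3 require recombinant or individually purified H3. Reserve type VIII-S for the collective action of core histones.
2. **Express doses by mass.** Describe the material as mixed core histones and cite the lot. Effects on fibrin are measurable at concentrations up to 100 mg/L.
3. **Analyze each lot.** Use tryptic LC-MS/MS, summing variants within families and including shared peptides only once. Low H3 is no reason to reject the digest.
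4. **Obtain an independent estimate.** H3 yields short peptides that may be undercounted, so compare the lot with purified standards by 15% SDS-PAGE or quantitative immunoblotting.
5. **Convert to molarity last.** A histone's concentration in µM is fC/M, where f is its measured mass fraction, C is total histone in mg/L, and M is its mass in kDa. M is 15.3 for H3, 11.3 for H4, and approximately 14 for H2A and H2B.

Clot appearance cannot replace these analyses. Type VIII-S can shift fiber diameter in either direction, and the turbidity it adds may rival that of the H1 fraction or fall well short. The cause of this inconsistency remains untested. Determine a lot's effect against histone-free controls under the same conditions, and confirm any apparent thickening by electron microscopy.

The composition given here derives from one laboratory, and its consistency across lots and suppliers is unknown. Direct measurement of the lot in use supersedes it. Recombinant and verified single histones are exempt from this concern.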